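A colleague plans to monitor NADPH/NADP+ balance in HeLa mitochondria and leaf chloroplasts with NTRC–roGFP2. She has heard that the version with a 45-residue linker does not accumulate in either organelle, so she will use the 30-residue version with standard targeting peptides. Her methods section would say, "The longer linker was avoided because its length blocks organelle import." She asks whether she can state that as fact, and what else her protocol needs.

Her choice of construct is right, but her sentence claims too much. She can say plainly that the 45-residue version fails to accumulate in these organelles, noting that the chloroplast failure is bench experience. In human cells it fluoresces in the cytosol, so simply adding a targeting peptide would measure the wrong compartment.

Failed import is the likely explanation, and it is presumably related to length. However, the two linkers also differ in sequence, and a particular sequence could cause cleavage or folding that prevents import. In plants, poor expression or degradation could also account for the failure.

A fair wording is, "We used the 30-residue linker because the 45-residue version fails to accumulate in these organelles, probably through impaired import." The remedy holds whatever the cause, since the shorter version reaches both organelles and responds essentially the same to NADPH in vitro.

Her protocol should cover these steps.

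1. Fuse the targeting peptide, the reductase with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2, in that order. Use the human cytochrome c oxidase subunit 8 presequence for mitochondria and the pea ferredoxin-NADP+ reductase transit peptide for chloroplasts.
2. Verify location against a mitochondrial dye or chlorophyll, adding protease protection if proof of entry is needed.
3. Prepare a control with the same linker and all four active-site cysteines of the reductase replaced by serines. It still reacts to dithiothreitol and peroxide, so those reactions do not demonstrate NADPH sensing.
4. Challenge the purified sensor and control with 500 μM NADPH, as dimers, since monomers do not respond.
5. Calibrate the 405/488 nm ratio in each organelle by full reduction with dithiothreitol and full oxidation with peroxide.
6. Include time-matched untreated cells, because the mitochondrial signal can drift toward oxidation over a few hours in imaging buffer.

She should proceed with the 30-residue sensor and describe impaired import as probable.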